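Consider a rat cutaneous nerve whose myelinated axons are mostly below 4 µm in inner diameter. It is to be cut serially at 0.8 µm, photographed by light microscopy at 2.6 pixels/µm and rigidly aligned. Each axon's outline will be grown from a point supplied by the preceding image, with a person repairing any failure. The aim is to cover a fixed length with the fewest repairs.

Each handover between images is a chance to fail, so repairs equal handovers multiplied by the failure rate. Taking every kth section divides handovers by k, but here it multiplies the rate by more than k, probably because profiles drift or distort further and the point misses their narrow interiors. The product therefore grows, by roughly a third for k = 2 and almost half for k = 3. Accept k = 2 when imaging is the greater expense. To minimize repairs, choose k = 1 and trace each section.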